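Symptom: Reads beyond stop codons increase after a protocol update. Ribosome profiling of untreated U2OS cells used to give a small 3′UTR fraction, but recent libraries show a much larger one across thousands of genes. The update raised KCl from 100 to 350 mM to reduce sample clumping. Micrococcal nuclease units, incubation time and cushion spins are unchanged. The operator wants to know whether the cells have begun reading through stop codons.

Likely cause: The new buffer preserves more 3′UTR fragments. They resist salt but are more vulnerable to nuclease than coding footprints, and high salt may weaken digestion even at unchanged units. Adding further salt as a wash is not a supported remedy.

Check: Not every laboratory sees this effect, so confirm it locally. Divide one lysate between the old and new buffers and test several enzyme doses in each. Calculate 3′UTR reads as a fraction of all mRNA reads. Use sucrose gradients, read lengths and 18S rRNA content to identify equally digested samples. If their fractions agree, altered enzyme activity is the probable cause. Also inspect the extra reads, because short fragments that dwindle gradually and continue past downstream stops argue against readthrough.

Fix: Return to 100 mM KCl, or increase digestion until the fraction falls while monosomes remain intact. Prefer lower salt if you need reading frames. Use the chosen conditions for all samples, and do not interpret differences across the protocol change as biology.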